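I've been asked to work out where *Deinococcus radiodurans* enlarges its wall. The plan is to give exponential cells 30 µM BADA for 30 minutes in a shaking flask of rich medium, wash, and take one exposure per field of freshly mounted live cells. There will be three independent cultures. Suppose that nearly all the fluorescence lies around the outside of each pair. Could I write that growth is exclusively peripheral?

The obvious worry is that illumination arrests growth, but the labelling will be over before these cells reach the microscope.

I'm less comfortable with "exclusively", which turns a lack of signal into a lack of activity. A tracer records construction only where it gets incorporated. A region that builds without it looks just like a region that builds nothing.

The region I'd be dismissing is the septum, so my error would be to credit all growth to the periphery. And this organism is known to behave that way: after a pulse like mine, the outer wall carries BADA and the septa have next to none, yet both expand. The reason hasn't been established. My picture would show only where the dye went.

I can still use the pattern, because it marks two kinds of wall that I can follow. I'll add 15 µM Nile Red halfway through the pulse to see the septa, wash, and image an aliquot to confirm that they start out red only. The rest goes back in the incubator for one measured doubling, roughly 130 minutes. I need normal doubling and label that stays where it was laid down.

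At each time I'll choose 40–50 newly separated, symmetric pairs across the cultures. At the start I'll measure one cell's green wall and red-only septum. Afterwards I'll measure the green and red-only stretches around the outside of a daughter pair, omitting its new septum, and compare times by Mann–Whitney test. I can call growth exclusively peripheral only if the green length alone increases, and I expect both to.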